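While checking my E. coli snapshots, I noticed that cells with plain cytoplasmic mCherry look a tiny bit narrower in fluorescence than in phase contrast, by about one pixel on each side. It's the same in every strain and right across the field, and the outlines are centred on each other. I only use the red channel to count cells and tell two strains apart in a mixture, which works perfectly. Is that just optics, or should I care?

That's just optics, and it won't affect counting cells or telling your strains apart.

Phase contrast and fluorescence define an edge differently. The phase outline is shaped by diffraction and the halo around the cell, while fluorescence tapers towards the sides because a rod is thinner there, so its apparent width depends on your contrast setting or threshold. The mCherry also sits inside the inner membrane, whereas phase contrast sees the envelope too. A pixel on each side is an unremarkable result, and centred outlines across the field show that your channels are well aligned.

It would only matter if you later measured absolute width or volume, in which case you should use the same channel and segmentation settings for every sample. For what you're doing now, carry on as you are.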